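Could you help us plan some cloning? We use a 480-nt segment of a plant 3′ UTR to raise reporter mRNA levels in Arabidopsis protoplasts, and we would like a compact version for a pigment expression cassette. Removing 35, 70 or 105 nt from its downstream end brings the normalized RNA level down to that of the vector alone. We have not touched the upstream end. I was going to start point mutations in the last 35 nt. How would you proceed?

Every truncation measures both the loss of what you removed and the behavior of what you left. A leftover piece of a dispensable structure may mispair with the core, and neighboring cuts can share that defect. Hold off on the mutations, because a shorter construct may work again.

1. Predict or probe the secondary structure, and choose endpoints that remove whole domains. Simply cutting in unpaired sequence is not enough.

2. Continue well past your three failures. This matters most. Put several endpoints 5–10 nt apart just beyond each domain's inner edge. If the fold is uncertain, cut every 20–25 nt. Treat the upstream end likewise.

3. Calculate retained activity as (construct − vector alone)/(full length − vector alone), with a cutoff based on control scatter. Activity shows that the missing sequence is dispensable in that context, while inactivity is ambiguous.

4. Set each provisional boundary at the shortest reproducibly active construct, ideally with active neighbors, even if longer ones fail. Stop only when deeper cuts, including removal of the next whole domain, stay inactive.

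5. Combine the two trims, since the ends could be redundant. Confirm that the mechanism is unchanged. If the segment blocks a decay pathway, inhibiting that pathway should raise the unprotected reporter and leave the protected one unchanged.

6. Now mutate within the core. Compare internal deletions with scrambled replacements of equal length, and with versions whose length is restored at either end. Rescue suggests a length or spacing requirement.

7. Test both the core and the full segment at the new position in your pigment cassette. Keep flanking sequence until you know the core works there.

Evidence for recovery after deeper cuts is limited, and junction or spacing effects could explain it as well as misfolding. If your extended series never regains activity, the conventional boundary stands.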